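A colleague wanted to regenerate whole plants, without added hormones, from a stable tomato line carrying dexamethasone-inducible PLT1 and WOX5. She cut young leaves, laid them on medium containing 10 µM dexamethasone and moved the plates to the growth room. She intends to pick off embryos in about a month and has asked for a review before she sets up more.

Adding inducer to the medium is customary, but here it produces masses of embryo-like structures that arrest at the globular stage. She should induce only a small patch. Set 10 µl drops of sterile 1.6% alginate in 1% calcium chloride, equilibrate the beads in liquid culture medium, then soak them in medium containing 10 µM dexamethasone. Place a bead on each leaf's upper surface, on plates without hormones or inducer. Fewer embryos form, but these can become whole plants. The evidence is qualitative, so she should count rooted plants per explant under both treatments.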